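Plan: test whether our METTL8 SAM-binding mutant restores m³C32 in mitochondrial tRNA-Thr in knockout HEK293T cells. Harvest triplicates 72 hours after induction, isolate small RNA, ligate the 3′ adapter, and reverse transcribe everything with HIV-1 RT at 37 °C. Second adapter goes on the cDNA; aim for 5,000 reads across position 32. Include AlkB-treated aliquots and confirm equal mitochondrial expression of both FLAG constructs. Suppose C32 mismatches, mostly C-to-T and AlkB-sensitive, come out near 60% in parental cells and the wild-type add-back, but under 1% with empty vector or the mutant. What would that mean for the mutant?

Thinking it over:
Reading mismatches as methylation assumes that the polymerase gets past the modified base, and m³C often stops reverse transcriptases. Could the mutant be making m³C that disappears into truncated cDNAs? Ligating the second adapter to the cDNA keeps those products in the library. More decisively, the same enzyme on the same sequence gives 60% mismatches in parental and wild-type add-back cells. A methyl group placed by the mutant would look no different. I can't equate 60% mismatches with 60% occupancy, but this comparison doesn't need that.

Mitochondrial tRNA-Thr carries other modifications that might interfere. Coming from the 3′ end, though, the polymerase reaches C32 before m¹A9, and the positive samples show that it can get through position 37. A C-to-T call could also reflect mitochondrial heteroplasmy, editing or misassigned reads from a similar sequence. A true sequence difference would survive AlkB, whereas this signal is removed by it, vanishes in the knockout and returns with METTL8.

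Timing deserves a thought, because mature tRNAs are long-lived, and an enzyme that preferred new transcripts might need a while to modify the pool. Yet the wild-type construct reaches the parental level within the same 72 hours, with equal mitochondrial expression. If induction overproduces both proteins, that would help a weak enzyme catch up, making the mutant's failure more telling. At 5,000 reads, I am comparing about 3,000 mismatches with fewer than 50, in triplicate, so sampling cannot explain the gap, although a trace of activity could hide in the background.

The substitution might disturb local folding or tRNA binding as well as SAM binding. That bears on why the protein fails, but my question is whether it restores the modification, and the answer is the same either way.

I'll run the experiment as planned. Given those numbers, I would conclude with little doubt that the mutant does not detectably restore m³C32 in mitochondrial tRNA-Thr, as expected if rescue requires METTL8's own methyltransferase activity.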